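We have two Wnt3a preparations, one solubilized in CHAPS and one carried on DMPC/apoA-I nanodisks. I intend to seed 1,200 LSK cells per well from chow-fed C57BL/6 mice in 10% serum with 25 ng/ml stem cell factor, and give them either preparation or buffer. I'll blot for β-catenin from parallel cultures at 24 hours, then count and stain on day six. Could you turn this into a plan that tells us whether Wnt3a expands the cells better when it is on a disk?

The most important change is to add wells containing disks without Wnt3a. In conditions like yours, expect these to finish with more total cells and more LSK cells than buffer. Without them, growth caused by the particle would look like improved Wnt3a activity. HDL does suppress progenitors in fat-fed or mutant mice and under LDL stimulation, but there it may just be undoing cholesterol-driven proliferation.

1. Split each sort among buffer, empty disks, Wnt3a disks and detergent-solubilized Wnt3a. Use the same Wnt3a dose in the last two.
2. Match the disk arms for lipid composition and for total lipid and apoA-I, since the loaded preparation may also contain unoccupied particles. Equalize residual CHAPS across arms.
3. Include several empty-disk doses around your working dose, and carry them through all six days.
4. Replace half the medium every 48 hours, replenishing every treatment on the same schedule.
5. On day six, calculate LSK number as viable cell count × LSK fraction of viable cells. Report it alongside the total, because the percentage can stay flat while numbers climb.
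6. For both counts, calculate carrier effect = empty disks ÷ buffer, and added Wnt3a effect = loaded disks ÷ empty disks. Compare the latter with soluble Wnt3a ÷ buffer. Comparing the two Wnt3a preparations directly tells you only which formulation yields more cells.
7. Repeat with independent sorts, and pair the comparisons within each sort.
8. Keep the blot as a separate test of signaling. Empty disks can leave β-catenin unchanged and still increase growth, so a blank result is no reason to drop them.

The carrier effect rests on work from a single laboratory and its mechanism is unknown, so let your own ratios establish its size. Measure it again if you remove serum or add cytokines. Describe any gain as expansion of cells with the LSK phenotype until you have tested them by transplantation.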